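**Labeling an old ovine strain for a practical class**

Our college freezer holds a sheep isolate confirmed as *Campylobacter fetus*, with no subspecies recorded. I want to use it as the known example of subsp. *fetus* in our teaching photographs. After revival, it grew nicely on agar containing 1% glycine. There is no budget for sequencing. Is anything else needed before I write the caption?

**Best answer**

Yes, you need to see it grow above 1.1% glycine. Some *venerealis* strains, notably biovar intermedius, tolerate that much, so your photograph could show either subspecies. Coming from a sheep does not settle its identity.

Plate a standardized suspension in duplicate on 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine. Caption it "presumptive subsp. *fetus*" only if it grows clearly at 1.2% or higher and is positive for H2S and selenite reduction. Because this boundary has not been widely verified, borrow genotyped strains to check that it separates the subspecies on your agar.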